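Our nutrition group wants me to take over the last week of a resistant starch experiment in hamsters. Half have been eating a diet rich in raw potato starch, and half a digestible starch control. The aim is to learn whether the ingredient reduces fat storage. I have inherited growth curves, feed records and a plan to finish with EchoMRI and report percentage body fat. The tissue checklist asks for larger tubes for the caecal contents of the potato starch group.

Dividing scanned fat by body weight is the routine, but both numbers could mislead me. Those larger tubes imply enlarged caeca, and in germ-free mice such contents seem to be scored inconsistently as fat. Taking caecal weight off the denominator would leave the numerator suspect. Nor would I trust a second scan after removal, which can drive readings upward in normal mice.

I'll therefore rest the conclusion on dissected fat. My part at necropsy is to weigh each hamster and remove and weigh the filled caecum out of sight. A coworker, blind to diet and caecal size, then cuts out and weighs the interscapular brown, inguinal and visceral depots by preset landmarks. For each, I'll model grams = intercept + diet effect + slope × caecum-free body mass, and call the result an index of fatness.

Whether starch-fed hamsters share this artefact is an open question. I'll keep the live scans and set them against depot totals, watching for inflated or more variable readings on the potato diet.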